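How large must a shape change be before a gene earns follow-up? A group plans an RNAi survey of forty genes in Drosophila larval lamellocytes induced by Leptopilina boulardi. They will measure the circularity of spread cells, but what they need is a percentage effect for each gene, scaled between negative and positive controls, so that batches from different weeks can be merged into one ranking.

Circularity, C = 4π × area/perimeter², falls as projections lengthen a cell's edge. Scaling that fall gives

effect = 100 × (C_negative − C_gene)/(C_negative − C_positive).

The denominator requires both effective knockdown and a target that lamellocyte shape depends on. Tep4-Gal4 supplies the knockdown, being active in lamellocytes as well as progenitors. WAVE or Arp2/3 RNAi deforms plasmatocytes but leaves lamellocytes looking normal, pushing the denominator toward zero and inflating noise. Knockdown of frl, Rac2 or Cdc42 makes them stellate, providing a real gap. Drive every cross with Tep4-Gal4, and scale each batch between its own luciferase and frl RNAi means.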